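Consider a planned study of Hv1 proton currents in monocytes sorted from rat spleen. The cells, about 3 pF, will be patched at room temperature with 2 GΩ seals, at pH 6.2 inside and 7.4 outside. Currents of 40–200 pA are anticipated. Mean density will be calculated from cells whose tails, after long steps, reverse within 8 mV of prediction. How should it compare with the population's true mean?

Inclusion here depends on a test that strong signals pass more easily. Averaging the survivors of such a test exaggerates the typical signal. Drug-site mapping has a related blind spot: demanding that a drug displace its labelling analogue can exclude real sites of weak drugs, possibly because the analogue binds more tightly.

Leak draws apparent reversal toward zero, most strongly where tails are smallest. The reported mean will therefore probably be too high.

Mouse tumor monocytic suppressor cells have currents too small for dependable reversal measurements, and apparently tolerate long steps poorly. To check the rat cells, apply the method suited to those. Deliver two-second ramps from −60 to +150 mV, fit and subtract each sweep's leak using the −60 to −30 mV segment, and measure near +145 mV. Verify identity through reversible suppression by external acid and block by 200 µM ClGBI, an Hv1 inhibitor. Average all verified cells, whatever their tails show.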